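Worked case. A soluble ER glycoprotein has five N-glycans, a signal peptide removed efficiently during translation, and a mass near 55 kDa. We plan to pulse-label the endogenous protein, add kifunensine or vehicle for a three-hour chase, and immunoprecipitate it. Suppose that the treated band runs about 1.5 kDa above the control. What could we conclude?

A chemical change is being inferred from one measurement, which is unsafe whenever a rival structure gives the same value. In iron enzymes, for instance, open and distorted closed cores can have equally intense calculated X-ray absorption peaks. For EDEM1 after long kifunensine treatment, mannose explains the shift incompletely, and the suspected rival is a form retaining 2–4 kDa of signal sequence.

Such a rival requires slow or incomplete cleavage. Our labelled chains lose their signal peptides as they are made, before the drug arrives, so both samples begin the chase with the same mature polypeptide.

The ordinary interpretation therefore stands. At 162 Da per mannose, 1.5 kDa represents roughly nine residues, or about two per glycan, a reasonable result of blocked trimming. Report retained mannose as the leading explanation, giving the mass as approximate.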